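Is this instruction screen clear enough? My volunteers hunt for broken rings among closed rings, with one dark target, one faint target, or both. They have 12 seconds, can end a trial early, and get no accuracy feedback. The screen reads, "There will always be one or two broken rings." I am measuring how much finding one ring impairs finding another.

Change it to "There may be zero, one or two broken rings," allow finishing without a click, and add some empty displays so that it is true.

With "always," people persist until their first find but still feel free to quit afterwards. Lone faint rings get found more often, while finding both barely changes. Your effect is P(dark found alone) × P(faint found alone) − P(both found), so it grows with no worsening on two-ring trials. Pilot the new screen. If lone rings are missed mostly through timeouts, people probably still assume a ring is guaranteed.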